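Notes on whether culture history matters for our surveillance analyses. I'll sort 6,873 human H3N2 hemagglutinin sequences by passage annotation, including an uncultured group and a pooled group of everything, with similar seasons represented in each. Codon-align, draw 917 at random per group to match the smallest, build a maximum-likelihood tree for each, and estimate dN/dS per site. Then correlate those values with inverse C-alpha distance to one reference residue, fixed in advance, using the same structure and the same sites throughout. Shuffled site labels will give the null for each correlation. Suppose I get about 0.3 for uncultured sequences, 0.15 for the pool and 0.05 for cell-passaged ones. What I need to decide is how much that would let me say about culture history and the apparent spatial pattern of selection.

Per-site dN/dS counts changes along the tree regardless of whether they arose in patients or in culture. Passage adaptations add nonsynonymous changes at particular sites, mostly on terminal branches, and can obscure a pattern left by selection in people. Each correlation measures how strongly high dN/dS concentrates near the reference residue. Sample size, seasons, sites and structure are matched, so those are poor explanations for a difference.

Could one unlucky draw produce the gap? It would have to shift the contrast by 0.25. Each draw contains 917 sequences, the smallest group is used whole, and each correlation spans several hundred sites. As a rough guide, noise across that many sites moves a correlation by about 0.05, and a difference by about 0.07. Redrawing could blur 0.15 against 0.05, but is very unlikely to erase 0.3 against 0.05. The pool shares material with the other groups, so its intermediate value fits dilution without being independent confirmation.

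Against the shuffles, 0.3 should be well outside the null, 0.15 more narrowly outside, and 0.05 within it.

I could therefore say that the apparent spatial pattern depends on culture history. Uncultured sequences show a modest concentration of elevated dN/dS near this residue, accounting for about 9% of the variance among sites, which is weaker in pooled data and essentially absent in cell-passaged sequences. That justifies separating sequences by passage annotation and using uncultured ones to infer selection in people.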